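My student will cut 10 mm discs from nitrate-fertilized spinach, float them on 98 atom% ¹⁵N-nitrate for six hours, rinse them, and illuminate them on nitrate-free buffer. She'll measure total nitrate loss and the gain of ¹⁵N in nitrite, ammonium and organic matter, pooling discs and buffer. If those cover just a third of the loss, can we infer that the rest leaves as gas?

You would be labeling tissue that already holds a supply of the same compound. When resident and added molecules are used together, a chemical assay records the loss of both, but the label reveals the fate of only the newcomers.

Spinach accumulates fertilizer nitrate in its vacuoles. Any protein made from it would be absent from your tally, so you would underrate assimilation and report the difference as emission.

Your gap may well be unlabeled product. Even prestarved diatoms can reach only half labeling, and leaves need their own check. Have her extract at least three sets of rinsed discs at time zero and measure ¹⁵N-nitrate as a fraction of total nitrate. She should repeat this during the run, since vacuole and cytosol may mix slowly. If the fraction drifts, a single correction won't do. If it holds steady, divide the labeled products by it before assigning anything to gas.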